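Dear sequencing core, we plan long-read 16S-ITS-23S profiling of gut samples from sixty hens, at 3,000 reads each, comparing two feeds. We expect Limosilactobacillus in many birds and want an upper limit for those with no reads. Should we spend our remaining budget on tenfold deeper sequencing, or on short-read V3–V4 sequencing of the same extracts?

Both options seek to bound something unseen in a processed mixture. If processing depletes a member, further sampling revisits the same depleted pool. Cloned synthetic DNA libraries can lose designs this way, for unknown reasons, and picking more colonies barely helps. Your extra reads would be those extra colonies, and could make a well-colonised hen look convincingly negative.

Long-read 16S-ITS-23S profiles can miss a genus at 10% or more while detecting it in other samples, so neither depth nor positive flockmates justifies a limit. This is unexplained and not seen in every lab, which makes it worth checking here.

Choose V3–V4, which uses different primers, and include known positives and extraction blanks. Count signals clearly above the blanks as detections. For the remaining birds, report that assay's validated limit as a share of 16S copies.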